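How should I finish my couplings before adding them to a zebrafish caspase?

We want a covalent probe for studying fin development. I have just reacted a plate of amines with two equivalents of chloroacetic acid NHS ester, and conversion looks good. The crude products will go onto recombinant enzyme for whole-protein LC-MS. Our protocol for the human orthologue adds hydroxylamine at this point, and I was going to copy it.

**Accepted answer:** Try hydroxylamine on the zebrafish protein before you put any in that plate. It removes spare ester, but it also ends up with your enzyme, and some proteins then lose their MS signal. Success with the human version is no guarantee. The cause and frequency are uncertain, so you need your own check.

Set up four samples using your real buffer, temperature and incubation time. Give one DMSO, one hydroxylamine, one a quenched mock coupling without amine, and one the same mock unquenched. Look at raw protein intensity, because a normalised spectrum can hide a large drop.

If intensity holds, quench an aliquot right before screening, using the dose you tested. If it falls with hydroxylamine, add nothing, provided the unquenched mock leaves mainly unmodified enzyme. Should that mock produce a heavy ladder of +76 Da peaks, use less ester or clean up the products.

Put reagent-only wells on the screening plate to track background. Accept only the expected single adduct, drop anything that labels twice or more, and repeat promising wells with purified compound.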